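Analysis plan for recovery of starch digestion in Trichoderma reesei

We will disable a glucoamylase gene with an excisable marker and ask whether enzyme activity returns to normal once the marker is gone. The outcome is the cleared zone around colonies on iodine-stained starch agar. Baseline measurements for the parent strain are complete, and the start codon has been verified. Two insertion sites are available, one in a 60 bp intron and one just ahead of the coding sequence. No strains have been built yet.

We will first fix the insertion about 7 bp upstream of the start codon, removing no native bases and adding no start codon. Either site should abolish expression, but the loxP left after excision can markedly reduce function from a short intron, even one retaining its splice signals. Small zones could then be misread as failed excision. An upstream remnant may cost very little. Because support is thin and other groups' results conflict, we will track several PCR-verified excisants alongside wild-type and disrupted strains, equally inoculated, before choosing the scoring day and cutoff.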